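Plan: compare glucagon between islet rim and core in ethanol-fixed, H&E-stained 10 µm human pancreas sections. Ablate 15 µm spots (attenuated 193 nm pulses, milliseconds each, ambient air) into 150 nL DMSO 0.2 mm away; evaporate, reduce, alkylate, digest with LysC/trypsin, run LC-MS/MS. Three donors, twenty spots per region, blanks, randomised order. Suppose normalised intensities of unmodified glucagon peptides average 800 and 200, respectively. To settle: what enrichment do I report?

The measured ratio is 800/200, or 4. It represents relative glucagon abundance provided that roughly the same fraction survives as unmodified peptide in both regions.

One possible distortion is oxidation. Light at 193 nm splits oxygen and generates ozone, which could attack the methionine and tryptophan in glucagon's C-terminal peptide and remove signal from the unmodified form. However, air absorbs this wavelength only weakly over short paths, the attenuated beam is tiny, and exposure is brief. The ejected material crosses just 0.2 mm before entering DMSO, while any ozone disperses into open air. Glucagon's N-terminal tryptic peptide also contains neither residue.

More importantly, a shared fractional loss cancels. Losing 20% in both regions leaves the ratio at 4. For a true twofold enrichment to appear fourfold, the surviving fraction in the core would have to be half that in the rim. Nothing about identically treated, randomised spots in the same sections suggests such a difference. The same reasoning covers background oxidation from staining and evaporation.

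A second consideration is that tryptic glucagon peptides can also come from proglucagon and related products such as oxyntomodulin. Mature glucagon is the main product carrying this sequence in alpha cells, so these are unlikely to explain a fourfold contrast, although the measurement is strictly of glucagon-derived sequence.

The result to report is approximately fourfold enrichment of glucagon in the sampled rim relative to the core (log2 ratio of 2), based on normalised unmodified peptide intensities, with the three donor ratios shown alongside. No ozone correction is warranted.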